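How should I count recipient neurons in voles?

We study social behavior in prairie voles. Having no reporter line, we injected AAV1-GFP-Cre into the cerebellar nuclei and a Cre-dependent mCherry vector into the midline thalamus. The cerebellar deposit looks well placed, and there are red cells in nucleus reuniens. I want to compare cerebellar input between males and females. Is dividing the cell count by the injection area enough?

Best answer: First find out who supplied the Cre. Your thalamic vector responds to Cre from any source, and reuniens receives parabrachial input. The parabrachial nucleus wraps around the superior cerebellar peduncle, which probably channels virus out of even a well-placed deposit. Dividing by injection area misses this, so an apparent sex difference could be a difference in leakage.

Section forward along the peduncle and survey the full parabrachial nucleus on the injected side, external lateral part included. With exposure fixed, compare its nuclear GFP against the deposit and ventrolateral thalamus. Faint cells may simply receive cerebellar synapses. Cells rivaling the deposit were probably infected directly. Remove voles with substantial infection, and plot reuniens counts against trace infection in the rest.

For new surgeries, use smaller, more dorsal deposits, although these can miss real targets. Also confirm the pathway by retrograde tracing from reuniens before calling these cells cerebellar recipients.

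This concern rests on sparse, qualitative mouse evidence, with no validated cutoff, so your own brainstem sections must show whether it applies to voles.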